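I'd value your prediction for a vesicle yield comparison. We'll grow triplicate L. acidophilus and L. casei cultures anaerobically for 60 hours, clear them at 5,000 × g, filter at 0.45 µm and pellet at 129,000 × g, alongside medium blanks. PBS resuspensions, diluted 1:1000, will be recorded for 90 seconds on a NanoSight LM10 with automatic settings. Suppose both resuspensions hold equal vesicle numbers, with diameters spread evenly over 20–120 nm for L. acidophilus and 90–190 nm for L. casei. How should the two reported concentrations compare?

Your blanks could be clean and your triplicates tight while the comparison is still wrong, because neither reveals vesicles that the instrument never sees. The NanoSight counts only particles that scatter enough light to be tracked. For small particles, scattering falls roughly with the sixth power of diameter, so a 30 nm vesicle is about 700 times dimmer than a 90 nm one. Vesicles also have little refractive contrast with PBS, and their practical detection limit on an LM10 is roughly 50–70 nm, depending on the laser, camera and settings.

That limit cuts through the middle of your L. acidophilus distribution. With diameters spread evenly over 20–120 nm, a 50 nm cutoff leaves 70% visible and a 70 nm cutoff leaves 50%. Nearly all the L. casei vesicles, at 90–190 nm, should be detectable. This loss is large and systematic, and longer recordings will not recover it.

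Automatic settings add some uncertainty, because the two samples may be given different camera levels and thresholds. Higher sensitivity for the dimmer sample could narrow the gap, but it will not reveal 20–40 nm vesicles. Brighter particles are also detected over a somewhat larger volume, which tends to favour L. casei further. Unequal pelleting could affect a real yield comparison, but it plays no part here because you have specified equal numbers in the resuspensions.

I would expect L. acidophilus to read at roughly half to two-thirds of the L. casei concentration, making L. casei appear about 1.5 to 2 times more productive, and possibly more, despite equal true numbers. The reported L. acidophilus size distribution will also be shifted upwards. Use identical fixed settings and describe the results as counts above the detection limit. Before claiming a yield difference, check the size distributions by cryo-EM and estimate the missing fraction, or use a counting method validated down to about 20 nm.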